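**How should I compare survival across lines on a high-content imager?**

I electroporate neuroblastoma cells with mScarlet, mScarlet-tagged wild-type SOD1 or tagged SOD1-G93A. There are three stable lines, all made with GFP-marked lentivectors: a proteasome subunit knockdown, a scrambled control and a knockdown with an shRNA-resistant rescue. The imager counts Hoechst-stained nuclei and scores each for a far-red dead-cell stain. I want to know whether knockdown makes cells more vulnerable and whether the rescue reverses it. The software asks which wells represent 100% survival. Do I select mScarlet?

**Best answer**

Start by selecting cells of the same line that were pulsed in electroporation buffer without DNA. If you have no such wells, add them to your next run.

Setting mScarlet to 100% erases any death that mScarlet causes. Cells short of proteasome capacity, and already making GFP, may cope badly with another overexpressed protein. Their reference would then drop while the rescue's held steady, making the lines look misleadingly alike.

1. Give every line a DNA-free pulse, mScarlet, wild-type SOD1 and G93A. Use the exact stable lines you are comparing, and include untransduced cells if possible to look for vector effects.

2. Image at several times, including 48 hours. Avoid washes, which remove dead cells. Define V as dye-negative nuclei divided by all nuclei scored. Score red cells in transfected wells and all cells in DNA-free wells, then repeat with one selection rule throughout to check that the conclusion holds.

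3. Compare raw V after the DNA-free pulse, because electroporation may itself affect the lines unequally.

4. Compute V(construct) / V(DNA-free) within each line, including for mScarlet and wild-type SOD1.

5. Switch the reference to mScarlet only if it comes out near one in all lines. It then has the advantage of comparing expressing cells with expressing cells. Failing that, keep the DNA-free reference and display all three constructs.

6. Split the result: G93A / DNA-free = (G93A / mScarlet) × (mScarlet / DNA-free). Imagine that the first term is 0.8 in both knockdown and rescue, while the second is 0.5 and 1. Overall survival would be 0.4 against 0.8, a twofold rescue that your proposed setting would miss.

These overall values include the whole burden of receiving and expressing DNA. Rescue of mScarlet toxicity points to general protection from expression stress, and blaming the mutation requires a gap between G93A and wild-type SOD1.

Support for this effect is limited and comes from fibroblasts, so let step 4 tell you whether your cells share it.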